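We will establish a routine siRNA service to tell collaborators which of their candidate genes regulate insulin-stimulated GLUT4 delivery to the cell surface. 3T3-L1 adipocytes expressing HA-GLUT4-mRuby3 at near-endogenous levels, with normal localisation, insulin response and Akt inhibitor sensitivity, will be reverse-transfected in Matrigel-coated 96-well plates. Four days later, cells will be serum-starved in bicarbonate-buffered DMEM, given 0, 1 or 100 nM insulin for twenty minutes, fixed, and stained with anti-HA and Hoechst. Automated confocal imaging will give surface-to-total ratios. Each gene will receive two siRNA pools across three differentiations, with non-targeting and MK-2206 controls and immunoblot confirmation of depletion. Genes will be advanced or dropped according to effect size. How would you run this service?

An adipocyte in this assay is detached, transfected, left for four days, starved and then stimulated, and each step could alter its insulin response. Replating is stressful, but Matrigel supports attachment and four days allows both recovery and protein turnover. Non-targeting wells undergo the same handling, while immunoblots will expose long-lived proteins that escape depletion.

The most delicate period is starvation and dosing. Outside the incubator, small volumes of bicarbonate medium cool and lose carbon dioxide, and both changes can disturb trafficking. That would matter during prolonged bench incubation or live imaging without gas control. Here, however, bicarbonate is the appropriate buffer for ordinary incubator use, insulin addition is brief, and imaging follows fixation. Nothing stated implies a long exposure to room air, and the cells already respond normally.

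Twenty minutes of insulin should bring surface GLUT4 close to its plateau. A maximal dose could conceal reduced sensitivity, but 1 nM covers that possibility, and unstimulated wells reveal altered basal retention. The handling seems sound, but what would a negative result tell a collaborator? It would show that tagged GLUT4 was unaffected, whereas they care about the native protein. Near-endogenous expression still roughly doubles the cargo, and the tags, promoter and ratio readout could each alter sensitivity to a knockdown. Normal localisation and a response to acute Akt inhibition do not test sensitivity to gradual loss of a trafficking protein. If the reporter blunts such effects, real regulators would be dropped while every control passed, and nobody would revisit them.

I would therefore run the screen with one change: retest reporter negatives in parental adipocytes before dropping any gene, at the same insulin doses, staining live, chilled cells with a validated antibody against extracellular GLUT4. Until then, I would report only that the reporter was unaffected.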